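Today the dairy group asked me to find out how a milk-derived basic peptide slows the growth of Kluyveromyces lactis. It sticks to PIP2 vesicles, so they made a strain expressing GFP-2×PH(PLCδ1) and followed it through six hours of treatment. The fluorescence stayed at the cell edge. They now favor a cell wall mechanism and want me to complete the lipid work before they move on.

I cannot dismiss PIP2 yet. This reporter grips the lipid tightly and may keep the peptide off it, even while the cell's own proteins go short. I need cells whose supply is already reduced enough for further competition to show.

My basis is neomycin in Saccharomyces, and even there the competition is inferred. I will therefore have to calibrate everything in K. lactis.

The first job matters most. I will express myristoylated p110α from a galactose-responsive promoter to convert some PIP2 into PIP3. Starting from raffinose growth and five hours in 2% galactose, I will vary induction until edge labeling is intermediate. I will skip CAAX-anchored enzyme, because an almost empty membrane cannot lose much more signal.

Then I need four cultures, covering active and kinase-dead enzyme, each with and without peptide. A pilot with active enzyme will set the numbers, with a floor of three experiments and over 100 cells per culture. I will subtract treated from untreated percent labeling within each strain. If the peptide sequesters PIP2, that difference should be greater with active enzyme. Bright patches get their own column, since they need not be specific to PIP2.

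Growth comes next, without GFP. After verifying that soluble p110α is harmless here, I will spot dilutions beside kinase-dead cells on glucose and galactose plates with a tolerated peptide dose. I will do likewise for PLC1 overexpression and empty vector, reading each pair on the same medium. Parallel calcofluor white plates address the wall idea. If the enzymes increase sensitivity only to the peptide, general wall stress becomes less plausible.

If our antibody recognizes the site corresponding to Ypk1 T662, I can also ask whether the peptide blunts its phosphorylation after two hours of 2 µM myriocin. Last, I will request total PIP2 measurements, because none of this distinguishes hidden lipid from missing lipid.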